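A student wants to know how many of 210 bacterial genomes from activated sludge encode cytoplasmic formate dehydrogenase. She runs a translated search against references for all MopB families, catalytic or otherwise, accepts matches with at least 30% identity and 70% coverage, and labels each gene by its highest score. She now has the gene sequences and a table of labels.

**Why can't she simply count the labels?**

Many may belong to NuoG, a similar complex I subunit without the molybdenum or tungsten cofactor. Scores barely register its missing ligand, even with NuoG references competing.

**Which hits need checking, and how?**

All do, including the strongest. She should align them with both families and require cysteine or selenocysteine at the metal-binding position identified from a solved structure.

**What should she report?**

She should divide genomes with a passing sequence by 210, then give a second figure that also admits unresolved fragments and ambiguous alignments.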